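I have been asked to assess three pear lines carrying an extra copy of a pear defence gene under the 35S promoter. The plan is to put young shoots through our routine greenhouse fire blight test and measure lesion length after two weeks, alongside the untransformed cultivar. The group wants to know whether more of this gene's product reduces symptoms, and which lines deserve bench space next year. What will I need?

Most people would run RT-qPCR on healthy leaves, label the lines overexpressors and move on to lesions. That assumes the advantage survives infection. In Arabidopsis leaves infiltrated with Pseudomonas, 35S transgene output can go down, stay put or go up within roughly a day, with unexplained differences between labs. Infection can also induce a native gene enough to wipe out a severalfold transcript lead. I can't assume pear does any of this, so I need to measure it.

The comparison that matters most is each infected line against the infected parent cultivar. These are my steps.

1. I'll set up inoculated and mock-inoculated plants of every line and the parent, with at least three per treatment and harvest. They will be extra plants, so sampling won't disturb the shoots I score.

2. I'll harvest at 14 to 20 hours and again on scoring day. I'll take living infected tissue near the inoculation site or lesion edge, and matching tissue from the mocks.

3. I'll use RT-qPCR primers in a stretch shared by the native and introduced transcripts. Primers specific to the construct would hide whatever the parent makes for itself.

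4. I'll normalise to reference transcripts after confirming that they stay stable in blighted shoots.

5. I'll compare each line's infected and mock samples. If they agree, the uninfected figure will serve for these conditions alone. If they don't, I'll report the infected figure.

6. At each harvest, I'll divide the infected line's level by the infected parent's. I'll describe it as overexpressing during infection only if that ratio is clearly above one, given the variation among plants.

A line that keeps its lead and still develops ordinary lesions counts against protection at that dose. A line with no lead and ordinary lesions leaves the question open, so in that case I'll keep the gene on our list and request a stronger line.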